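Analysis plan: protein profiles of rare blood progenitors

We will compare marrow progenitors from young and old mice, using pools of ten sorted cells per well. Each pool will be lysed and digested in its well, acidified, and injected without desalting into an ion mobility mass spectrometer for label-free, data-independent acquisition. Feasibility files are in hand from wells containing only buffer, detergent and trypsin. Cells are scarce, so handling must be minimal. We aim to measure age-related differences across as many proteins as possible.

Most people would first keep the feasibility recipe and seek extra depth from a larger spectral library. However, no library can restore the signal of a peptide whose cysteine is still tied in a disulfide or has oxidized. Ten-cell pools share this problem with single cells. We will therefore include dithiothreitol (DTT) in the master mix and rely on acidification, without alkylation, to keep the thiols free. This adds no handling.

**Preparation.** Our provisional mix, made on the day, will contain 100 mM TEAB (pH 8.5), 1 mM DTT and 0.01% dodecyl maltoside, with 3 ng/µL trypsin and 1.5 ng/µL Lys-C paired to limit missed cleavages. An automated dispenser will deliver 1 µL per well before sorting. Sealed plates will incubate at 50 °C for two hours. Each well will then immediately receive 3 µL of 0.5% TFA, bringing it to about pH 2, and stay cold until injection.

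**Search.** Cysteine will be unmodified in both the search and any predicted library. Leaving the carbamidomethyl default on would assign the wrong mass to every recovered cysteine peptide.

**Validation.** Because reports from different laboratories disagree, we will not assume a gain. One preliminary plate of pools matched for cell size will receive 0, 0.5, 1 or 2 mM DTT and be injected in random order. Files will be searched independently, without match-between-runs or higher-input references. We will select the smallest dose that brings cysteine precursors to a plateau without reducing total identifications or increasing missed cleavages.

**Monitoring.** If cysteine peptides are missing, we will examine the search settings first and DTT freshness second. If they dwindle along the queue, we will suspect reoxidation and check acidity and waiting time. Plates will be run promptly because long-term stability is unknown. Any samples destined for neutral or basic conditions will be alkylated.

**Comparison.** Both age groups will receive the selected recipe, with the mouse as the unit of replication.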